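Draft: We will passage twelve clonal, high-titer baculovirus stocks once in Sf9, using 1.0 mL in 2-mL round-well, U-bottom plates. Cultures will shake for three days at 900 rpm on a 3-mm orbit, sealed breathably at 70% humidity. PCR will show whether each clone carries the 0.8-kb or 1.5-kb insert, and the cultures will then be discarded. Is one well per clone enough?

Comments: Evaporation is the familiar concern, but three humidified days is within normal limits. More relevant is that the cells will enlarge under modest agitation, and bigger particles drop out of suspension sooner. Below about 1,200 rpm in this format, infected Sf9 settle and amplification becomes irreproducible.

To mislead you, though, that variation must enter the measurement. You are reading a band's length, which settling cannot change, and keeping no virus whose titer matters. The draft can stand.

1. Infect one well per clone and shake as written.
2. Run the PCR with its usual controls.
3. Assign each insert by band size.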